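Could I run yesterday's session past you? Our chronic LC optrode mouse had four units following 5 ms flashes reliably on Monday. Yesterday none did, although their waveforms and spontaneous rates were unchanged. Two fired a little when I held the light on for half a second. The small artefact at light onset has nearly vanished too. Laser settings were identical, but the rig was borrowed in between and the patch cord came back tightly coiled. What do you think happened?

Most likely the patch cord was damaged by coiling, and much less light is reaching the brain. Unchanged waveforms and rates say the cells are still there, while the shrunken artefact points to light delivery rather than opsin loss. Weak light also explains why only long pulses evoke spikes.

Before the next session, measure power at the cord tip and compare it with your last reading or a spare cord. At low power, flex it gently and watch for jumping readings or light leaking through the jacket. If a spare restores the output, replace the cord.

If both cords read low, the laser coupler was probably knocked or dirtied. Clean and reseat the connector, measure before and after the coupler, and realign it if the loss is there. Low power going in points to an added filter or the laser itself.

If cord output is normal, clean both ferrules, replace the mating sleeve and make sure the faces touch. Only then would I suspect the implanted fibre, in which case more power may rescue tagging.

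Restore Monday's power at the tip and repeat the 5 ms flashes. I'd expect the artefact and responses to return together. Yesterday's units may still count as tagged if you can match them across all three sessions, and logging tip power daily will catch this next time.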